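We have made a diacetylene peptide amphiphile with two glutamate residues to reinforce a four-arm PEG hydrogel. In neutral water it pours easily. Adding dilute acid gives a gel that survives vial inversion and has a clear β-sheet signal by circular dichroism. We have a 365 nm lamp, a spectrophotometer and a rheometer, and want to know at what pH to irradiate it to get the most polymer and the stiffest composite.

Start with the liquid at pH 7 and let measured polymerization decide. This follows from how the polymer forms.

A diacetylene adds to its neighbor only when their spacing and orientation are suitable. Yield therefore depends on how many monomers are correctly placed. Vial inversion reports a connected network, and circular dichroism reports backbone conformation, so neither establishes that placement. Acid removes glutamate charge and strengthens assembly, but can lower polymerization, apparently by altering the packing. Meanwhile, a pourable solution can already hold long, reactive fibers.

We therefore need a signal from the product. The polymer absorbs visible light, whereas the monomer does not. At fixed concentration and path length, define

S(t) = ∫ [A(λ, t) − A(λ, 0)] dλ, from 400 to 700 nm,

where A is absorbance and t is exposure time. S compares polymer formation, while a high A640/A530 indicates ordered, blue polymer. Neither gives absolute conversion.

1. Prepare 5 mM samples without added salt at pH 5, 7 and 9. Include both sides because excess charge can also hinder the reaction.
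2. Record spectra before irradiation and at intervals from 30 seconds to one hour.
3. Refine the pH around the highest S, even if that sample stays liquid.
4. Bring every composite component to that pH. Mix 50 mM amphiphile into 10% PEG and add the cross-linker last, preferably a positively charged one for these negative fibers.
5. Let the matrix set, then irradiate under mineral oil until the slowest sample's modulus plateaus.
6. Compare storage moduli before and after exposure at 0.1% strain and 1 Hz, alongside a nonpolymerizing control. Measure again under service conditions, since saline can soften the gel severalfold.

The packing explanation is inferred, and the evidence for pH 7 is narrow. Repeat the screen whenever the sequence, salts or lamp change.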